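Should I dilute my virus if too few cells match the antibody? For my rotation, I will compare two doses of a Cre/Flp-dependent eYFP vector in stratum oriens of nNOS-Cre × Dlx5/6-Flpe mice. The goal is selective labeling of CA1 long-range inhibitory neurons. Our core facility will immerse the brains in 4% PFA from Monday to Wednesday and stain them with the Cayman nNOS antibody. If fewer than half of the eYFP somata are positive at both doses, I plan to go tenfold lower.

**Best answer:** That rule would probably have you diluting even a perfectly selective virus. With the core's schedule, you should expect nNOS in just a third or so of the labeled cell bodies, because heavy fixation conceals it in these neurons. Using less virus won't restore the stain.

Ask the core to drop-fix both groups in 1% PFA and stop before 24 hours. Have them use 50 µm sections and rabbit anti-nNOS 160870 at 1:1000. About three in four somata stain under those conditions. If they offer 4% perfusion instead, stay with the 1% immersion, since it's unresolved whether perfusion spares the signal.

At the microscope, trace outward from each unstained cell body. Some of those neurons have nNOS in their dendrites alone, and a soma count would wrongly hold them against your vector. Run a no-primary slide and ideally a knockout, because the extra signal still needs a specificity check.

To test for recombinase-independent expression, inject each dose into mice without Cre or without Flpe. Choose a dose that leaves those animals dark and gives good overlap after the gentle fix.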